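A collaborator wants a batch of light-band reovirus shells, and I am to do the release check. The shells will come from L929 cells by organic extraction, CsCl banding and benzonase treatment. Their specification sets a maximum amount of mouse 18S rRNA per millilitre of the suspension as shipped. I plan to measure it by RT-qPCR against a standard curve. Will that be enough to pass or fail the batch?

I must extract a whole, well-mixed aliquot of the final suspension under conditions that disrupt capsids, with a recovery spike added. RNA lost in extraction would make the batch look cleaner than it is.

Does this call for an uninfected gradient as well? It would if I meant to say that the shells contain the RNA. With this purification, the same gradient position from uninfected L929 cells yields host RNA despite benzonase, so candidate cargo has to be judged against that fraction.

But the limit applies to the suspension as shipped. An 18S molecule counts equally whether it is inside a shell, stuck to one or floating nearby. Subtracting a mock would discount RNA that our collaborator will really receive, and might pass a batch that ought to fail.

The ordinary assay is therefore right. I will run the standards, an extraction blank and no-RT controls, check spike recovery, and convert the result to an amount per millilitre. If that total is below the limit, I will release the batch.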